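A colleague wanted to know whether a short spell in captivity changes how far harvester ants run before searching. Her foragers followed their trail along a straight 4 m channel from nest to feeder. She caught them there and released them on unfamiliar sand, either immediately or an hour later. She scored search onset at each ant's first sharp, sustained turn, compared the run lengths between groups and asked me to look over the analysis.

Her scoring is appropriate. The first turn becomes ambiguous when ants have walked out around a bend, because they may take up the next leg's direction even on strange, unmarked ground. That can happen just 40–80% of the way to the corner, so the bearings that follow must then decide whether search has begun. Her channel, however, ran straight from nest to feeder, leaving the ants no second leg to take up. She can keep the first turn as search onset and proceed with her comparison as it stands.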